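A clinical microbiologist might expect any crushed, infected kidney stone to grow something. However, brief hand grinding can give sterile plates when organisms are few, probably because they remain inside coarse pieces. Bead beating to a slurry can recover some of these missed infections.

Biochemists meet a related problem when modifying a cysteine on the inner face of a transporter. Even abundant reagent inhibits weakly if little enters the cell, and enough detergent reveals the full effect. Both measurements depend on something getting past a barrier.

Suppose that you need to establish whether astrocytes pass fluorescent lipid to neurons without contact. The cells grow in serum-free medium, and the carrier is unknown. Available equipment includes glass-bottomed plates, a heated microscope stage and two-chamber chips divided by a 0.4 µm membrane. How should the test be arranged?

A divider that restrains cells may restrain their products too, making release look smaller than it is. The chip's membrane could trap large vesicles or droplets much as stone traps microbes, falsely implying a need for contact. Inserts of this pore size can miss neutrophil lipid transfer, possibly for that reason. For astrocytes on chips it remains a suspicion. Since beating or detergent would damage the carriers, check by bypassing the membrane.

1. Alongside every chip, incubate labeled, washed astrocytes in dye-free medium for 24 hours.
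2. Spin this medium at 300 × g for five minutes, keeping floating lipid and confirming that it is cell-free.
3. Apply half unfiltered and half after 0.4 µm filtration. Image at 6 and 24 hours.
4. If only unfiltered medium gives signal, report transfer without contact and investigate large carriers.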